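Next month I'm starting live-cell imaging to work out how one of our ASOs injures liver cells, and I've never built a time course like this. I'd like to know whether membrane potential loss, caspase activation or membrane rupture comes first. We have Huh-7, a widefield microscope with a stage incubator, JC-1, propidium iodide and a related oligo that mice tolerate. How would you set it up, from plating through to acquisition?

I would change the dyes first, because you have no caspase reporter, and JC-1 occupies both green and red channels and overlaps propidium iodide. Use 20 nM TMRM for potential, 2 to 5 µM CellEvent Caspase-3/7 Green, and 1 to 3 µM DRAQ7 for rupture, so you can order all three events in each cell. If you can buy only the caspase probe, pair it with 1 µg/mL propidium iodide and run JC-1 in parallel wells, accepting population-level timing for potential.

Pilot your usual medium alongside glucose-free DMEM with 10 mM galactose and 10% FBS. Glucose lets Huh-7 survive mitochondrial injury on glycolysis, so a hepatotoxic LNA gapmer may give few deaths to track. Galactose forces reliance on respiration, but may not sensitize cells to every ASO. Use it if it separates your two oligos better and untreated cells stay healthy, and report the medium, since it could affect the order of events.

Plate about 7,000 Huh-7 cells per well in a collagen-coated, black 96-well imaging plate, aiming for 50% confluence the next day, and fill the outer wells with PBS. Transfect both oligos at a dose where the toxic one kills about half the cells, piloting 10, 30 and 100 nM. Include triplicate untreated, lipid-only and 1 µM staurosporine wells in each medium. After four hours, change to the matching complete phenol red-free medium containing the dyes, leave them in, and equilibrate on the humidified stage for 45 minutes at 37 °C and 5% CO2. If lipid itself injures the cells, instead leave up to 2 µM oligo in the galactose medium with 9 mM added CaCl₂, including calcium-only controls.

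Image three fields per well at 20x with transmitted light, autofocus, 2 by 2 binning and the lowest usable illumination. Run the pilot hourly for 48 hours (two to five days with calcium delivery) to find when deaths occur, then cover that window every five minutes. Depolarization and caspase activation can be minutes apart, so score events in the same frame as unresolved. Keep some stained wells unimaged until the end to reveal phototoxicity, and use 10 µM FCCP and 0.1% Triton X-100 in spare wells to confirm depolarization and rupture signals.

Track at least 50 dying cells in each of three runs, recording when each signal crosses a preset threshold. Potential loss followed by caspase and late rupture suggests mitochondrial apoptosis, while rupture without caspase suggests necrosis. Because the caspase dye takes time to accumulate, include wells with 20 µM Q-VD-OPh. If depolarization persists there, it does not depend on caspases.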